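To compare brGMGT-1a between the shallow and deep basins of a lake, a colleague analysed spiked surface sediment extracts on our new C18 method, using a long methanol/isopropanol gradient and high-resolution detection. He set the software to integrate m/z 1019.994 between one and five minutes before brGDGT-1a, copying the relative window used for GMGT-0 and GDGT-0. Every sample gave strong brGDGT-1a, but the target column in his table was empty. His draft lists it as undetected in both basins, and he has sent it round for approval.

His search window was borrowed from an isoprenoid pair, and it ends before brGDGT-1a elutes. Bridged isoprenoid tetraethers do run early on C18, but brGMGT-1a should be sought slightly after its unbridged counterpart. The empty column therefore says nothing yet about absence. He should repeat the analysis as follows.

1. Find brGDGT-1a at m/z 1022.010 in each file and measure retention relative to its apex.

2. Display m/z 1019.994 and inspect the following minute, including the brGDGT-1a tail. This is the correction that matters most. The likely pattern is two maxima, presumably isomers, about 0.4 and 0.7 minutes after the apex. Afterwards, check the entire trace for other candidates.

3. Hold the mass tolerance near 3 ppm. The compounds may overlap, and the second carbon-13 isotope peak of brGMGT-1a falls only about 9 ppm below brGDGT-1a, so loose windows can mix their signals.

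4. Obtain MS/MS for each candidate, reinjecting if necessary. Ready loss of a whole alkyl chain points to an unbridged lipid such as brGDGT-1b, which has the same formula. The bridge suppresses this loss. Correct mass and plausible timing are insufficient by themselves.

5. Analyse a characterised extract containing brGMGTs in both normal and reversed phase. Check that the distributions agree, and record the offsets on our gradient. The suggested spacing comes from marine material on a single method, so his peaks may separate differently.

6. Integrate both confirmed peaks, summing the protonated, ammonium and sodium ions where present, and divide by the internal standard. Neither peak should be given the name of a particular normal-phase isomer.

These values will let him compare the basins. They will not give a true ratio of brGMGT-1a to brGDGT-1a without response factors, and any more highly methylated brGMGTs will need their own verification. The draft should wait until he has looked in the later window.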